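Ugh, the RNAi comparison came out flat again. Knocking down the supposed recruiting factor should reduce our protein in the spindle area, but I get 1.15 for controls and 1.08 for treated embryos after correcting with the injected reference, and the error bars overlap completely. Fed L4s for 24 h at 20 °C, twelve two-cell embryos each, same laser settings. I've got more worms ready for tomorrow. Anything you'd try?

Is your reference dextran? It accumulates in the spindle area of early worm embryos after nuclear envelope breakdown, so dividing by it can hide real enrichment. Replot each channel as spindle over cytoplasm. If the reference rises clearly above one, drop that correction and image uninjected embryos tomorrow. If you need a tracer later, try labeled polyethylene glycol rather than another dextran size, and check that it settles near one.

Next I'd suspect incomplete knockdown, since 24 hours at 20 °C often leaves plenty of maternal protein. If tomorrow's worms are already feeding, image a few and leave the rest until 40 to 48 hours, with matched controls. Check depletion using a tagged version of the factor, an antibody or a known phenotype. If it's weak, sequence the clone and use fresh 1 mM IPTG plates, or inject dsRNA at about 1 µg/µl.

Your measurement window is also tiny. If 1.0 really means no enrichment, 1.15 to 1.08 is nearly half the signal gone, so this may be inconclusive rather than flat. With a standard deviation of 0.1, you'd need about 35 embryos per group to detect that.

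Tonight, align any time series to envelope breakdown and find when control enrichment peaks, keeping AB and P1 separate. Tomorrow, measure blind at that point, and try one-cell embryos for their larger spindle. Add a free GFP strain if you have one. If it matches your controls, there may be no specific recruitment to lose.

If controls clearly beat that baseline and confirmed depletion still does nothing with enough embryos, the factor is probably redundant or unnecessary at this stage. A degron allele would be the firmer test.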